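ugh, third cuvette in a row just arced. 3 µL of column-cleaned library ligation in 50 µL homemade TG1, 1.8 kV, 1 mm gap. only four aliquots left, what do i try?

My bet is leftover salt, either in the ligation (columns can carry some through) or in the cells. Before using another aliquot, pulse 3 µL of ligation in 50 µL of cold 10% glycerol, alongside glycerol alone, in fresh cuvettes. At 25 µF and 200 Ω, expect about 4.5 to 5 ms.

If only the ligation arcs or shortens the pulse, drop dialyse it on a 0.025 µm membrane over water for 30 to 60 minutes. Alternatively, repeat the column with two washes, a dry spin and elution in water. Then try 1 µL.

If both pass, suspect the cells and pulse one aliquot with 10 pg of pUC19, which also checks competence. If that arcs, gently wash the rest twice in 1 mL of ice-cold 10% glycerol (about 3,000 g, 5 minutes, 4 °C), resuspend each in 60 µL and use immediately.

Bubbles and condensation also cause arcs, so tap the sample down and wipe the cuvette dry. For more margin, drop to 1.6 kV or use a 2 mm cuvette at 2.5 kV.

Titre the first good shot before committing more ligation. If the remaining aliquots won't cover your library, make fresh cells with an extra wash or buy electrocompetent TG1.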